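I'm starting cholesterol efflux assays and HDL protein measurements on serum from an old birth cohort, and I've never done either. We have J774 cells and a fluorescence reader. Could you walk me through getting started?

I'd use BODIPY-cholesterol efflux to apoB-depleted serum, and practice on spare serum until replicate CVs are around 10%. Check the cohort's storage history first, because storage at -20°C or repeated thawing can alter HDL function.

1. Make a large control serum pool in single-use aliquots. When you first thaw cohort samples, split them for both assays. About 100 µL should do.

2. Seed about 70,000 J774 cells per well in 96-well plates and grow overnight, keeping to a narrow passage range.

3. Label for one hour with 25 µM BODIPY-cholesterol, complexed with unlabeled cholesterol and methyl-beta-cyclodextrin. A kit simplifies this while you learn.

4. Wash, then incubate for 16 to 18 hours with 0.2% BSA and 0.3 mM cpt-cAMP to induce ABCA1. An ACAT inhibitor is commonly included to prevent esterification.

5. On assay day, mix 100 parts serum with 40 parts 20% PEG 6000 in 200 mM glycine, pH 7.4. After 20 minutes, spin at 10,000 g for 30 minutes at 4°C and keep the supernatant.

6. Wash the cells gently and add 2.8% supernatant in phenol red-free medium for four hours, in triplicate. Include no-acceptor wells and your pool with and without cAMP.

7. Read the medium and detergent-lysed cells in black plates at about 485/520 nm, matching volumes and detergent. Subtract blanks, including serum in medium, since serum fluoresces.

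8. Divide medium signal by medium plus cell signal, subtract no-acceptor efflux, and normalize to that plate's pool.

If cAMP doesn't clearly raise efflux, try fresh cAMP and earlier-passage cells. Scattered replicates usually mean cells are washing off.

For proteins, start with apoA-I by immunoturbidimetry or ELISA on whole serum. Measure apoC-III or apoE in the depleted serum, checking dilution linearity because PEG can interfere. Proteomics needs properly isolated HDL, since the supernatant retains most serum proteins.

Pilot about 20 cohort samples before randomizing the rest across plates. If efflux tracks storage history, lean on apoA-I concentration, which generally survives better.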